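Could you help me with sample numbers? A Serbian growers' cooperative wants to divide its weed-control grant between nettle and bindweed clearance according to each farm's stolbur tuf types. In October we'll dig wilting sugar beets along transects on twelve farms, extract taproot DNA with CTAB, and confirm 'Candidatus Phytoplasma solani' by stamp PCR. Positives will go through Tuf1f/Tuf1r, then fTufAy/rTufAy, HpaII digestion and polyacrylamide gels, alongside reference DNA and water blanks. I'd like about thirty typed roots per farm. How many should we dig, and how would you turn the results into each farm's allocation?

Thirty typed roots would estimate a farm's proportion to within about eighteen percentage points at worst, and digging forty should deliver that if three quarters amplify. That condition deserves a test, because stamp and tuf use different primers. Which infected roots would drop out between the two, and would the remainder represent the farm? Experimental results from beet, still sparse, suggest what reasoning would not predict: the usual tuf primers may leave nearly half untyped. The cause is unsettled, but fusAF1/tufBR1 followed by fusAF2/tufBR1 generally rescues most. The same results indicate that tuf-d can be the commonest type, and HpaII mistakes it for tuf-b.

Order both primer systems now and dig fifty per farm to allow for uninfected roots. Try two stamp positives from each farm first, counting absent bands to gauge the local problem. Send every failure through the second system, and sequence all products in place of digesting them.

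Split each farm's grant into broad shares, with tuf-a and tuf-b2 supporting nettle clearance and tuf-b1 provisionally supporting bindweed clearance. Reserve the portion represented by tuf-d and untyped infections. If that portion dominates, tell the cooperative that typing cannot justify the split.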